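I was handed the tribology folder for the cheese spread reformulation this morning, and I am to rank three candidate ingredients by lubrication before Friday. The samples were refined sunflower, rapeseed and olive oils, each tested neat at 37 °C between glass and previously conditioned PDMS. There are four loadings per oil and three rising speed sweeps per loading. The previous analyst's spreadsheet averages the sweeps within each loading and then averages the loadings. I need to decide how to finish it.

Could the earlier passes have changed what the later ones measured? That would worry me with finished cheese spread, where shear seems to break the emulsion and coat the surfaces with fat. In that case I would take the main curve from each fresh loading's first pass. These oils were run neat, however, and each is a single liquid phase at 37 °C. There is no emulsion to break, so all three passes measure the same material and I can keep the spreadsheet.

I will scan the traces for load faults or drift from the surfaces, then average the three sweeps at each speed within each loading. Next I will take the mean and standard deviation of the four resulting curves, counting four replicates per oil. I will rank the oils at 0.5, 5 and 50 mm/s, with confidence intervals on the differences, and leave the order open wherever the scatter is too large to decide. My summary will say that the ranking applies to the oils as ingredients.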